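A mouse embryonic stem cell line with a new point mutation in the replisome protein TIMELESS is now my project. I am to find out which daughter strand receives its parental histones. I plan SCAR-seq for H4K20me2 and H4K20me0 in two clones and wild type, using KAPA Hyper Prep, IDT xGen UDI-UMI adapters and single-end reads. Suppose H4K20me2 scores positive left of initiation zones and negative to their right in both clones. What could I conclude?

A quick write-up would say that parental histones go to the lagging strand, and it could be exactly backwards. This combination of adapters, kit and sequencing appears to read the nascent strand's complement in SCAR-seq. A true leading-strand preference would then produce the very profile I am imagining.

Nothing in my current design would expose that. The clones would still agree, wild type would still be symmetric, and new histones marked by H4K20me0 would still oppose the parental ones. Fork direction is no help by itself, because the strand this mutant prefers is my unknown.

So I need to add a sample with a known answer. In MCM2-2A mouse embryonic stem cells, H4K20me2 is strongly biased towards the leading strand. I will take those cells through the same immunoprecipitation, library preparation, sequencing and scripts as my clones.

Next I will score that control as (F − R)/(F + R), taking F from reads mapped to the forward strand and R from those mapped to the reverse strand, with no sign change anywhere. Properly oriented, it will be negative to the left of initiation zones and positive to the right.

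I should be prepared for the opposite. In that case, my first move will be to try multiplying the scores by −1, so that they become (R − F)/(R + F). This undoes a strand swap exactly. It applies to the control and the samples made and analysed the same way, and to no other data. I will do it in one place, since two flips cancel, and replot the control to verify the final direction. If the control is correct from the start, I will change nothing.

Then the call is straightforward. If H4K20me2 in the TIMELESS clones leans the same way as in MCM2-2A, I will report leading, and if it leans the other way, I will report lagging.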